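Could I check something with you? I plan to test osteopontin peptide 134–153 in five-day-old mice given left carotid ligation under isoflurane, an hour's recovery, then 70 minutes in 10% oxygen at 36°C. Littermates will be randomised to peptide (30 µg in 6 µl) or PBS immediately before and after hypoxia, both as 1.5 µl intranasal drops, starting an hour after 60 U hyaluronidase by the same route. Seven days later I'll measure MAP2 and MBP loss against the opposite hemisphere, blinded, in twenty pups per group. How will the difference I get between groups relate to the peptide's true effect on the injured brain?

Let's start with what separates our groups. Both get surgery, isoflurane, hyaluronidase, nasal drops and hypoxia, so the peptide is the only planned difference.

We might worry that 6 µl is a lot for a pup weighing roughly 3 g, and that inhaled fluid could worsen the hypoxia. But we give it in small drops, with the same volume in controls. To create a bias, the peptide solution would have to affect breathing differently, which is unlikely at roughly 2 mM in buffered saline. Comparing deaths between groups will reveal any major imbalance.

Next we look at our denominator, because nasal peptide can reach both hemispheres. If it changed growth or myelination on the right, our ratio could shift. However, hypoxia alone leaves that side largely intact, and a general growth effect would mostly cancel. We would need a sizeable one-sided effect from two doses, which is improbable and would show in the raw right-side areas.

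So we can take the difference as a fair estimate, within sampling error, of the peptide's effect on grey and white matter loss at seven days, whether protective or harmful. It applies to this dose and timing, given nasally after hyaluronidase.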